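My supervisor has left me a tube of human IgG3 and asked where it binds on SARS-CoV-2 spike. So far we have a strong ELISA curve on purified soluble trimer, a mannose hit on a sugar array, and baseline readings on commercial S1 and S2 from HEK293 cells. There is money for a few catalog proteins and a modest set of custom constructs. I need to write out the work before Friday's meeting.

I am tempted to write off both subunits, but an antibody can miss S1 and bind its N-terminal domain as well as it binds trimer, even when everything comes from HEK293 cells. Exposure or glycan processing might explain that, though neither is established. Few antibodies underpin the observation, so I must check without expecting a particular winner.

First, and most important, I will buy the N-terminal and receptor-binding domains and run them beside S1, S2 and trimer.

Second, I want two controls with different epitopes per domain, since each validates only its own. My antibody stays IgG3, because switching to IgG1 could weaken it substantially.

Third, I will compare untreated, mock-incubated, PNGase F-digested, and denatured, reduced antigen. Binding that withstands unfolding but drops with digestion points to glycans. Leftover signal might just mean incomplete digestion.

Fourth, the mannose hit does not establish glycan class. I will compare ordinary antigen with material from GnTI-deficient cells, confirming its lower mass. A drop would implicate processed glycans.

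Fifth, if a domain binds, I will knock out every N-linked site in it individually, complex-type sites included. I will titrate each mutant and divide its area under the curve by the wild-type area. Values clearly below one mark possible contacts, while values above one may reflect lost shielding. Site-specific mass spectrometry data will tell me whether the candidates carry the expected class.

Sixth, I must reserve money for soluble trimers with those knockouts, singly and together, and one lacking the region. The antibody may use a sugar on the fragment that it can do without on trimer, or other sites may compensate. Until trimer binding falls, I will say only that it binds the isolated domain and probably contacts that glycan.

If every fragment fails, the epitope may span protomers, and I will map directly in the trimer. None of this demonstrates neutralization, and glycans on virions may differ.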